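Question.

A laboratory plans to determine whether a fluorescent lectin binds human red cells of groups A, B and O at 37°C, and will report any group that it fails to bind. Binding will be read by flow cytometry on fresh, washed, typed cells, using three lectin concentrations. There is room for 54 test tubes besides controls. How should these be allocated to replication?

Model answer. Reporting negatives raises the question of whether the target has been displayed fairly, since a structure parted from its native neighbours may lose its ability to bind. A synthetic glycan can be negative on polyacrylamide and positive on albumin, possibly owing to accessibility. Conjugate screens therefore have to spend wells on both carriers, 4°C and natural material.

That problem needs a substitute for the real target, and there is none here. The glycans sit in their own membranes, on the very cells and at the temperature that the question concerns. The tubes can all go to ordinary replication. Use three donors per group, at three concentrations in duplicate, with unstained and known-positive controls. Average the duplicates, treat donors as the independent replicates, and report groups at background as showing no detectable binding.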